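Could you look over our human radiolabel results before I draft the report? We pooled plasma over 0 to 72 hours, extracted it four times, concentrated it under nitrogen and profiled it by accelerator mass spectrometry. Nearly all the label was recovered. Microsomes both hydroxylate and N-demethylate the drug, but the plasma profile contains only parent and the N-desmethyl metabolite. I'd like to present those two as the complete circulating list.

Hydroxylation alongside N-demethylation is what catches my eye. Your hydroxylated metabolite might be an N-hydroxymethyl intermediate, which can release formaldehyde during extraction and drying. Its label would then be counted under N-desmethyl, with recovery unchanged. That concern rests on experience with just one drug, but you can check it in yours.

Before drafting, retrieve unprocessed frozen aliquots covering 0 to 72 hours. Precipitate proteins once in the cold and inject promptly, without drying, for high-resolution LC-MS. Run the old extract beside them, since alone it cannot show what was lost.

Look for every microsomal metabolite, particularly parent plus 15.995 Da and minus 14.016 Da, and verify retention and fragmentation. Divide each signal by the parent's and compare preparations. If the hydroxylated signal vanishes with full processing, test conversion by putting incubate-spiked blank plasma through both routes.

Should it appear only in fresh aliquots, add it as circulating but unquantified, and explain that the N-desmethyl figure may include it. For now, you can claim only that it was undetected in processed extracts.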